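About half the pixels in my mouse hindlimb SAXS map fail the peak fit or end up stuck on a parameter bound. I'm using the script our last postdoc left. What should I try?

First plot the failed pixels over the transmission image, because my best bet is that the script is fitting a peak where none exists. A hindlimb contains muscle, tendon, bone, fat and gaps, and no single model suits them all. Then inspect about twenty failed profiles and a few good ones, with the fits overlaid.

If failures follow the anatomy and show no peak, classify the tissues first and fit each appropriately. Record an absent peak as absent, with no spacing.

If a peak is visible but its position or width sticks at one bound, the inherited limits probably suit another preparation. Fixation, dehydration and embedding can shrink the muscle lattice considerably. Fit an average profile for each tissue and reset the window, starting values and bounds from that. Also check for a hard-coded distance, beam centre or mask using your calibrant, and confirm the q units.

If the peak is merely weak, integrate a sector around it, across the fibres for myofilaments and along them for collagen orders. Fit a power-law background, fix the width, and bin 2 by 2 if necessary. Rescaling parameters to around one also helps convergence.

Should fits remain unstable, map the background-subtracted intensity in a fixed q window. Keep values stuck on bounds out of your spacing averages, and report the fraction excluded.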